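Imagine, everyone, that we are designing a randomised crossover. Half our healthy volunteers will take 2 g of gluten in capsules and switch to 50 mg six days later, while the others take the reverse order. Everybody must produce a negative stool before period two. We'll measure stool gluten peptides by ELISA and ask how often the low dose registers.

You might want to pool both orders, but look at the people who start high. Their excretion will often be patchy, and occasionally it returns around day seven after several silent days, looking just like a fresh 50 mg response. Neither randomising nor demanding a negative stool prevents that.

So give the high dose a working window of eight days. Anyone whose low-dose positives all land inside it gets marked "indeterminate, possible carryover". Then show the two orders separately, and calculate the high-first group's rate with those people as hits and again as misses.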